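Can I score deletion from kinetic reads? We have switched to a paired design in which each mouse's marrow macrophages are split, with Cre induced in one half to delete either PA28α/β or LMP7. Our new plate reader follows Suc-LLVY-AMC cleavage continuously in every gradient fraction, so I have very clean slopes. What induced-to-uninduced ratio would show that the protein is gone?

Run westerns for both PA28 and LMP7 on both halves of every pair, and score loss from those. Pairing and kinetic reads improve precision, but you are still measuring a reaction that can continue without either protein.

A macrophage gradient may be nearly as active without PA28α/β as with it. Cores made without LMP7 incorporate β5, which also cuts your substrate. Whether the net rate goes down, stays level or goes up is disputed, and the discrepancy has no established cause. A ratio near one could therefore accompany a successful deletion.

Since labs get mixed results, test this on your own setup using wild-type cells and established knockouts of each target. Load equal protein, add up the slopes across the peak, and divide by the wild-type total. A cutoff is only useful if a knockout falls outside replicate variation, and even then, acute deletion may act differently.

If PA28 disappears and the rate also plunges, look for something extra, starting with a core α-subunit blot to see whether you have fewer proteasomes.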